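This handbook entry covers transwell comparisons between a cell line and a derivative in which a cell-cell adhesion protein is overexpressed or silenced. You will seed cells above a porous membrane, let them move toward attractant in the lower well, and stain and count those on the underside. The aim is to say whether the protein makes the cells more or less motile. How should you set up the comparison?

1. Plan two protocols side by side. When adhesion differs, the protocol can decide which line looks more motile. C4-2 prostate cancer cells overexpressing L1CAM migrate much less than controls in a dense, longer assay, but more in a sparse, shorter one. For other cells and proteins, this is a risk to check.

2. Pilot both lines to find an early time with countable migration. The short assay is only useful if you can score both.

3. In 24-well inserts with 8 µm pores, seed 2 × 10⁵ cells for 16 hours, and 2 × 10⁴ cells for the piloted time. Reduce density and duration together, since the known reversal belongs to that combination.

4. Give each protocol its own control cells, and divide the test count by the matching control count. Raw counts are not comparable across protocols.

5. Compare the two ratios. If they agree, report the shared direction and stop here.

6. If they disagree, run both densities for the same time. A ratio that still shifts means that density matters. Inspect the upper surface before swabbing removes the cells there. Extra clumps in the dense test wells would fit cells holding each other back, without proving it.

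7. If the ratios match once the times are equal, compare early and late counts at one density. This tests the contribution of duration.

8. Before claiming a change in individual motility, confirm it by a method such as single-cell tracking. Faster attachment can also raise an early, sparse count.

9. Where the protocols disagree, report both ratios with their seeding numbers and times, and describe the effect as dependent on assay conditions.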